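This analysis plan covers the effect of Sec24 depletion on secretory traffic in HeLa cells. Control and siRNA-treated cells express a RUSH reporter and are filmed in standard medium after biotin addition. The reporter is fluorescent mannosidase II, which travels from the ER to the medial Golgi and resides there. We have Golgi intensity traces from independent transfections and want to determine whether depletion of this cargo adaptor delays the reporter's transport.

We will use standard kinetic analysis. Golgi intensity can understate a defect when the measurement is departure from the trans-Golgi, because microtubule-dependent tubules can remove cargo after sorting there fails. Our reporter stays in the Golgi, and we are timing its arrival, so that exit route does not determine the result. No nocodazole arm is needed. We will subtract background, express Golgi signal as a fraction of whole-cell fluorescence, and compare accumulation half-times and final levels between groups, treating each independent transfection as one replicate.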